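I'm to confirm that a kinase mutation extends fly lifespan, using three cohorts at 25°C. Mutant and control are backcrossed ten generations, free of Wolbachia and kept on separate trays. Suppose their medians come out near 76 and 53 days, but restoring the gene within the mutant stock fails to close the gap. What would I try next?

Stray modifier alleles are the obvious worry, and ten backcrosses remove most of them, though any closely linked to the mutation remain suspects.

What I haven't verified is that my reference is normal. A stock's own defects get charged to whatever is being tested. I remember that repo-GAL4, a fly line used to manipulate glia, can stall the dismantling of nerve-muscle junctions all by itself, for unknown reasons.

Healthy wild types can reach 70–90 days, so 76 would be ordinary and 53 would need explaining. Symptomless Nora virus is common, probably shortens life, and in my control could fake a 30–60% extension.

So I'd test both stocks by RT-qPCR at three weeks or older, give their embryos three minutes in 3% bleach, and rinse twice. Bacteria should return from fresh food, never untested feces. Since reinfection is easy, I'd handle them apart from other stocks and retest descendants and aged cohorts. If the control catches up on repeating, I'd drop the longevity claim.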